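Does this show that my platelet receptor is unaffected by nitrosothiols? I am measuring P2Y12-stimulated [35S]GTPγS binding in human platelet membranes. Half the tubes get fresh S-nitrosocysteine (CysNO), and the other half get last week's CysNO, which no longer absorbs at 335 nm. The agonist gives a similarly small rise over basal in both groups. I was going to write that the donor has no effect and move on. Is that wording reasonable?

Writing "no effect" could miss inhibition in both groups. Lost absorbance shows that CysNO is gone, but the remaining mixture may be active. In brain sections, aged CysNO can nearly abolish stimulated binding. That is not established for platelet membranes, so check directly. Compare fresh and aged solutions separately with untreated and pH-matched vehicle tubes, subtracting each group's own basal. Include another receptor to detect general suppression. Keep the old stock as a control only if it proves inactive. If fresh donor inhibits, confirm with fresh S-nitrosoglutathione and test reversal with 1 mM dithiothreitol during labeling.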